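Seeing identical RNA splicing in a knockout and its control clone, a hasty reader decides that the deleted protein has no role. But control clones can emerge from selection making very little of that protein, for unexplained reasons. The comparison may have been between little and none.

An antiviral coating can be dismissed just as wrongly when it does no better than uncoated steel. Given prolonged wet contact, the metal alone depletes some viruses. In each case, the reference has already covered much of the distance.

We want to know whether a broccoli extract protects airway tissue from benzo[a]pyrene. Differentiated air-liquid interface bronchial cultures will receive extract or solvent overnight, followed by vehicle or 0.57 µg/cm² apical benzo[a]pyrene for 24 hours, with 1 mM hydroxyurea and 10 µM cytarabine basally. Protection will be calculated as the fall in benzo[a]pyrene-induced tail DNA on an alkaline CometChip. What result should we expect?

The calculation subtracts a baseline that has itself been dosed, and when a baseline travels in the treatment's direction, less remains to measure. Match the parts:

- The control clone and bare steel correspond to vehicle inserts containing repair inhibitors.
- Lost protein and lost virus correspond to background strand breaks.
- The overlooked knockout and coating effects correspond to benzo[a]pyrene damage.

Expect high controls and a cramped response. With little induced damage visible, even a protective extract could look useless. Parental cells or plastic offer better references in the other cases, but here the shared treatment must itself change.

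Differentiated bronchial tissue withstands less repair trapping than monolayers, although the cause is unknown, and the standard concentrations raise its vehicle damage. Before testing the extract, compare 0, 0.125, 0.25, 0.5 and 1 mM hydroxyurea, each with a hundredfold less cytarabine, with and without benzo[a]pyrene. Plan on 0.25 mM and 2.5 µM, and confirm that controls stay healthy near 20% tail DNA while your 0.57 µg/cm² challenge stands clearly above them.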